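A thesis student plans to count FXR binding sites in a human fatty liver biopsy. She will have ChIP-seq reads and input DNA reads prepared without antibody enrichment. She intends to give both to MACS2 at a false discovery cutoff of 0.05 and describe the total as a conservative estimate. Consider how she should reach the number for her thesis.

**Does input make her count conservative?** Not automatically. In one human liver FXR dataset it increases MACS2 calls roughly eightfold, though her biopsy could differ.

**What should she check?** She should call with and without input under identical settings, remove blacklisted regions, and compare FXR motif frequency between added peaks and matched random regions.

**Which list should she count?** Few or clearly motif-enriched additions justify keeping input. Given flat, motif-poor ones, she first tries a better control or no-control calls screened for input pileups, choosing that list if known targets remain and it inspects better.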